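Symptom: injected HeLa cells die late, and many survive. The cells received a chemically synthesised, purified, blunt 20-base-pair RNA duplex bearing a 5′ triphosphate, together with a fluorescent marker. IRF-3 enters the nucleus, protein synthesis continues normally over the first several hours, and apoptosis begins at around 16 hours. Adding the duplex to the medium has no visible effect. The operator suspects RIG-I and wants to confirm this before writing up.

Likely cause: this is the expected RIG-I response, and the standard knockout comparison is appropriate.

A cytosolic explanation can be incomplete when the injected material is long dsRNA, such as poly I:C. PKR then arrests translation, the caspase 8 inhibitor cFLIP runs down, and otherwise tolerated endosomal signalling through TRIF helps kill the cells rapidly. That situation calls for PKR and TRIF knockouts, singly and together, plus acidification blockers.

Here the duplex is only 20 base pairs long. Efficient activation takes roughly 30 base pairs for PKR and 40 or more for TLR3. Continued translation and late onset agree with this, so proceed with the usual checks.

1. Inject parental, RIG-I knockout and IRF-3 knockout cells with the same dose. Losing either gene should reduce death.

2. Include buffer alone and a matched duplex without the triphosphate. These control for injection injury and test whether the RNA end drives the response.

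3. Follow marked cells for at least 24 hours, and longer if deaths are still accumulating. Use a caspase reporter to confirm apoptosis, and exclude cells that rupture during injection.

4. Stain parallel dishes for IRF-3. Its movement into the nucleus should be lost in the RIG-I knockout.

5. Block the type I interferon receptor, with an isotype antibody as the control. Reduced killing supports a contribution from interferon.

6. Restore RIG-I in the knockout and check that the response returns, which excludes a peculiarity of the clone. Repeat the comparison on separate days.

If the checks agree, report slow, partial apoptosis through RIG-I, IRF-3 and interferon. Survivors are normal with this ligand and do not by themselves indicate failed delivery. Keep the conclusion specific to this duplex and cell line.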